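A fly geneticist would naturally assume that a death gene which clears neurons from adults also cleared them during development. But dying and disposal take days, and lingering material possibly still guides neighbouring cells, so its influence is underestimated. In general, coverage inferred from indirect evidence can conceal escapers.

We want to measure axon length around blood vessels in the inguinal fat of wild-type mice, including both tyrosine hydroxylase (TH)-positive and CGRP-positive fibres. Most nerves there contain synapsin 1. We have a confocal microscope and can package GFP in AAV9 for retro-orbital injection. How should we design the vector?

Choosing the synapsin promoter, hSyn1, would also mean inferring coverage, and whatever escaped would go uncounted.

| Part | Fly | Fat |
|---|---|---|
| Reassurance | Loss in adults | Native synapsin |
| Escapers | Lingering neurons | Unlabelled axons |
| Underestimate | Influence on neighbours | Axon length |

The fly remedy is an earlier start, but here the gap concerns axon classes and its cause is unknown.

Systemic hSyn1 can miss both TH-positive and CGRP-positive axons, even with anti-GFP staining. Choose EF1α, which reaches both with less non-neuronal signal than CAG. Inject 1e12 vector genomes, wait four weeks, and distinguish the classes by counterstaining. Since laboratories report mixed results, first check what fraction of each stained class carries GFP.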